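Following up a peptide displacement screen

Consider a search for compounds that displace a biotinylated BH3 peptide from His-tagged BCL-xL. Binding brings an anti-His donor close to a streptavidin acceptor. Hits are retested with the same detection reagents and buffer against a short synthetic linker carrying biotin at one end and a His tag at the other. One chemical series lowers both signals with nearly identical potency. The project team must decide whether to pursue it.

The usual approach is to discard hits that inhibit the counter-screen. Its flaw appears when the control is the target itself carrying both tags, because true binders may lower that signal too. Rejection must then await a tag-only control. In this example, the linker already serves that purpose, since it contains neither binding partner nor anything related to them. Binding to BCL-xL cannot explain its loss of signal. The team should therefore discard the series as assay interference and take hits that spare the linker into direct binding measurements.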